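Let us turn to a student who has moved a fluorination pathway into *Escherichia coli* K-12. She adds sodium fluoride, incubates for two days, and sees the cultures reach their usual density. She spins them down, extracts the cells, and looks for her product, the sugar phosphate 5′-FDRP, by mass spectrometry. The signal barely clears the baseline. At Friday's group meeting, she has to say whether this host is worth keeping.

If she says no, she may be rejecting a productive host whose product she poured away. Charge keeps a molecule from diffusing through an intact bilayer, but a growth curve cannot certify that bilayer. Healthy cells can multiply while their neighbors leak.

In fluoride-fed *Pseudomonas putida*, 5′-FDRP lies mostly in the medium, and membranes suffer despite normal growth. Whether it leaks or is exported is unsettled, and *E. coli* needs its own check.

So she should measure the medium first, with submicromolar standards, and then the wash and pellet. For each, she multiplies concentration by volume and divides by the recovery of a known spike, keeping to the same culture volume. The sum per dry cell weight tells her how good the host is. The medium's amount over that sum gives the extracellular share.

She should also stain with propidium iodide after a day in NaF, equimolar NaCl, or no added salt, with and without the pathway. Extra fluorescence per unit of cell density in NaF alone implicates fluoride.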